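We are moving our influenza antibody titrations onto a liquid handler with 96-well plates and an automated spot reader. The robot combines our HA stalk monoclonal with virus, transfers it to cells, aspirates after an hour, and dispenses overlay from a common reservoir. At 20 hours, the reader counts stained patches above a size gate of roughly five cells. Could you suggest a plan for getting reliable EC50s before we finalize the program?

Reprogram the overlay step so that each well receives its full antibody concentration. Your reader counts only infections that spread, and stalk antibodies can act largely by suppressing that spread. An antibody-free reservoir could push EC50s up around tenfold.

If deck space is tight, consider sacrificing the virus premix. Evidence for that is limited, so first run triplicate curves with antibody throughout, in the overlay alone, and in the premix alone, holding the size gate fixed. Remove the premix if the first two EC50s match within replicate variation.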